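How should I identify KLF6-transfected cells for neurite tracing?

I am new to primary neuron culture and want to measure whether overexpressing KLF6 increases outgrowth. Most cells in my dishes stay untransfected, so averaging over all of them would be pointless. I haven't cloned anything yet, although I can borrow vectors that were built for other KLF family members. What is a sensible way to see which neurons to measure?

Most people would reach for KLF6-2A-mCherry, particularly as VP16-KLF7 functions in that format. Unfortunately, it can weaken KLF6 so much that most of the extra growth disappears, although the cells still glow.

Express KLF6 without any tag, and co-transfect a separate EGFP plasmid at a reporter-to-KLF6 ratio of 1:4. Treat an inert control plasmid identically, then trace green neurons. Nearly all should express both plasmids, which KLF6 staining can confirm. The 2A problem hasn't been widely examined, so you can check any linked version by running it beside the untagged gene.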